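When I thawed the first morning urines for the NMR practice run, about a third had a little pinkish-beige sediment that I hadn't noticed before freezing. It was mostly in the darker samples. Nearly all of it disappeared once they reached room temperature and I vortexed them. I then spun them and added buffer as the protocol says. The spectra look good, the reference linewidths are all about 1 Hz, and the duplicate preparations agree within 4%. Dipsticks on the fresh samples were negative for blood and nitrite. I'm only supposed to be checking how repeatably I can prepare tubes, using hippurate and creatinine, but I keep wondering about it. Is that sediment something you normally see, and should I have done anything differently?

Yes, that is common, and you handled it correctly. It is almost certainly amorphous urates, which precipitate when concentrated, acidic urine gets cold and pick up a pink color from urinary pigment. Dark first morning samples are the usual place to see them, and dissolving on warming is characteristic.

The trace that remained was probably leftover urate, other salts and a little cell debris, which is what the spin is there to remove. Hippurate and creatinine are very soluble at these concentrations, so I would not expect a meaningful loss of either. Linewidths of about 1 Hz and duplicates within 4% show that your preparation is working, and there is no reason to repeat it.

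For the next run, keep the same routine:

1. Let every sample reach room temperature for a similar time, usually about 30 minutes for small aliquots.
2. Vortex before taking any aliquot, so that duplicates start from the same mixture.
3. Spin and add buffer as your protocol says, pipetting clear of the pellet.

The sediment would mainly matter if you later wanted to measure uric acid, which needs its own preparation to dissolve it fully. For this exercise, just note which samples had it and carry on.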